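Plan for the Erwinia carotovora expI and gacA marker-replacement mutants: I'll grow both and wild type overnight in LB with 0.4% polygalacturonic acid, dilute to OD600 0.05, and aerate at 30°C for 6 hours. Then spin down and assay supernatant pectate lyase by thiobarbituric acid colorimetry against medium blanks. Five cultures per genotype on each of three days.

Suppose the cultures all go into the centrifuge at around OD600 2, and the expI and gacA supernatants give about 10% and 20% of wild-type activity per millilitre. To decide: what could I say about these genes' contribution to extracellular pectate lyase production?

Polygalacturonic acid is added as an inducer, but it is also the enzyme's substrate. Lyase secreted during growth will release unsaturated oligogalacturonides, and any that the bacteria have not consumed will enter the assay and react with thiobarbituric acid. Uninoculated medium does not correct for these. This could shift the percentages, but erasing the differences would require roughly 80–90% of the wild-type signal to be background absent from the mutants. Even if half were, the mutants would still have only 20% and 40% of wild-type activity. Moreover, the carried-over material is itself a product of lyase action, so it is an unlikely source of a false deficit. A zero-time reading of each supernatant would refine the figures.

Dilution also transfers some enzyme and quorum signal from the overnight culture. Growth from OD600 0.05 to 2 is a fortyfold expansion, however, so inherited enzyme should be a minor share, far short of explaining fivefold to tenfold differences. Similar harvest densities also mean that activity per millilitre fairly approximates activity per unit biomass, excluding poor growth as the explanation.

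The replacement markers could affect neighbouring genes, but such effects would have to account for most of each deficit. The phenotypes fit the established roles of ExpI in making the quorum signal and GacA in relieving RsmA repression through rsmB, making that unlikely. Complementation would formally confirm the assignments.

The results would support the conclusion that both expI and gacA are needed for full extracellular pectate lyase production under these inducing conditions, with their loss reducing measured activity about tenfold and fivefold, respectively, at comparable cell density. The reductions are not additive shares, since the pathways converge, and supernatant activity alone does not establish direct regulation or separate effects on synthesis from effects on secretion.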